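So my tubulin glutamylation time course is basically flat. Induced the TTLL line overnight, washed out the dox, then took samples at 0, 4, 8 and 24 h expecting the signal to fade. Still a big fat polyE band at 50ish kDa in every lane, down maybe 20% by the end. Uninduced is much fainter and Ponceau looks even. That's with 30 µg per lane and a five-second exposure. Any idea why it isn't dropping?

My best bet is a saturated blot, since a fat band in five seconds from 30 µg could hide a severalfold drop. I'd check in this order:

1. Rerun the same lysates at 2 to 5 µg beside twofold dilutions of time zero. Quantify within the linear range and normalise to total tubulin.
2. If it's still flat, blot for the TTLL, which may outlast the washout. If it persists, wash more thoroughly, replate in tetracycline-free medium and induce with less dox for 4 to 6 h next time.
3. If the enzyme disappears, removal is probably just slow, as many lines have little deglutamylase activity. Extend to 48 and 72 h, keeping cells subconfluent because dilution by growth may account for much of the decline.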